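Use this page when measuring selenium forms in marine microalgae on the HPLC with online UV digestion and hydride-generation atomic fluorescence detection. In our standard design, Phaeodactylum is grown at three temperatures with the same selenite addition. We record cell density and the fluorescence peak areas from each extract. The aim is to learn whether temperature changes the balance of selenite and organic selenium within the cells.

The customary preparation is an isotonic saline rinse, but this can leave selenite on cell surfaces. A fluorescence detector counts it along with internal selenite, just as a mass spectrometer would.

1. Chill 0.6 M NaCl containing 2.4 mM NaHCO₃ and 25 mM sodium phosphate (pH 7.5). Phosphate is the key ingredient and probably displaces bound selenite. Calcium and magnesium could precipitate it, so add neither.
2. Pellet the algae (5,700 × g, 20 minutes, 4 °C), as filter harvesting can increase carryover.
3. Wash three times by resuspending in the phosphate solution and spinning (3,800 × g, 10 minutes, 4 °C). Freeze immediately in liquid nitrogen to halt metabolism.
4. Validate on a pooled culture, because evidence across species is limited. Compare one to three washes with and without phosphate, reading extracts because rinses miss what stays attached.
5. Accept the preparation when selenite per cell, checked by standard addition, stops declining and organic peaks persist. Organic losses call for adjusting salinity or spin force.
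6. Record the remainder as putative, wash-resistant selenite, since its identity and location remain unproven.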